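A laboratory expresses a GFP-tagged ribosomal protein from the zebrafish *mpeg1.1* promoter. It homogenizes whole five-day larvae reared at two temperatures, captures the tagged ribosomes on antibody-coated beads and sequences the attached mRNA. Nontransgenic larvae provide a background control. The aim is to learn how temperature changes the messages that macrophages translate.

Every cell using this promoter contributes tagged ribosomes. Even at five days, that includes metaphocytes, neutrophils, NK-like cells and dendritic-like cells.

If these supply a fraction f of captured RNA, the signal is (1 − f)M + fC, where M and C are macrophage and non-macrophage levels. Changing f alone shifts it by Δf(C − M), mimicking regulation. Background subtraction cannot remove specifically captured RNA.

Isolating M therefore requires separate evidence of identity. Attribute results to mpeg1.1-expressing cells, and locate candidate transcripts by single-cell sequencing at both temperatures before assigning them to macrophages.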